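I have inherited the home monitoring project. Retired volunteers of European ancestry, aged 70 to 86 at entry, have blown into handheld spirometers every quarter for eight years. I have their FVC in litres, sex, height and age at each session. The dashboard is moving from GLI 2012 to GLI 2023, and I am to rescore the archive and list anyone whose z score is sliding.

A slide is measured against the reference's own age curve, so I need to examine that first. GLI 2023 was refitted with one weight per ancestry group and sex, leaving Europeans, who have the largest predicted volumes, dominant at the oldest ages. That changing mix apparently flattened the curve. At average height, its FVC passes even the old European prediction at about 78 in women and 91 in men, after which rescoring lowers percent predicted. I cannot treat the update as a constant offset.

For each person, I will calculate predicted volume P under both equations at every session, then compare expected annual decline as 100 × [P(age) − P(age + 1)] / P(age). Over later life, GLI 2023 expects roughly a third less decline in women and a quarter less in men. Someone tracking the 2012 curve perfectly could therefore land on my list.

I will build a second list with GLI 2012 Other, which keeps the old trajectory, and report disagreements. Data on the very old are too sparse to say which curve represents healthy aging.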